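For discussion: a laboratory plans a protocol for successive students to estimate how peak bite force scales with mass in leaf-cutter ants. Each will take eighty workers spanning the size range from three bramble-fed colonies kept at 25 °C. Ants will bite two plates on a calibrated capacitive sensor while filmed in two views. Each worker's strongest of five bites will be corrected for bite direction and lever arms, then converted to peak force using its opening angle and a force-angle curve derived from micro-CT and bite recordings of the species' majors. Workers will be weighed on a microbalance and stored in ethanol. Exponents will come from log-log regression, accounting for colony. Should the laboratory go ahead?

An exponent is a slope on logarithmic axes, so an error that multiplies every force equally does no harm. We need to look for errors that change with body size. Diet and temperature are standardized, colony is in the model, and bite direction and lever arms are corrected individually. Ethanol could distort mass, but weighing comes before storage. The best of five bites may fall short of a true maximum, though nothing stated makes that clearly size dependent.

Now let's draw a major and a small worker biting the same two plates. The major barely opens its mandibles, while the small worker must gape widely. As a rough illustration, a mandible one third as long needs about three times the rotation to clear the same extra thickness. Unless the spacing is adjusted, opening angle tracks mass, and so does the factor that converts measured force to peak force.

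That factor comes entirely from majors. It transfers only if smaller workers have similar muscle geometry and reach their optimal fibre length at the same angle. They might, but head proportions vary with size in leaf-cutters, and departures from similarity are what we are trying to measure. Even a shared curve could mislead if its wide-angle end is poorly estimated. Roughly, a 30% error at the small end of a thirtyfold mass range shifts the exponent by 0.08, enough to suggest a departure from two thirds. Successive students would agree with one another because they all inherit the same curve.

The laboratory should go ahead after one addition: measure force against opening angle in small, medium and large workers by varying plate spacing, then keep the majors' curve if the normalized curves agree and use size-specific ones otherwise. I am confident that this risk bears directly on the exponent, but unsure how large the bias would be.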